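An immunologist would naturally expect a stain that detects the protein LRRK2 in human cells to find it in mouse cells too. Yet normal mouse cells can look just like cells lacking the gene, probably because they hold too little protein to rise above background.

Likewise, a weakened bacterial CRISPR defence can give no protection in a phage plaque test while still rejecting plasmids. Repeated rounds of infection probably hide its partial activity. In both cases, a test suited to a strong responder turns "less" into "none".

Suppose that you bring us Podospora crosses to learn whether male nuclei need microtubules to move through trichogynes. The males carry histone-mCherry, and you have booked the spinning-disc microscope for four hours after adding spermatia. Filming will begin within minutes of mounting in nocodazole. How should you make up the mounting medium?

The handiest recipe is the budding yeast one, about 50 µM, but like the human staining protocol it was settled on another target. Less sensitive microtubules could remain standing, and any nuclei they carried would seem not to need them. The resemblance is one of logic only. Those other problems call for different samples or assays, whereas here you can raise the input.

Podospora can need about 350 µM for immediate depolymerization, with bundles persisting at 175 µM. The cause is unknown, and not every lab finds the same, so test your own cells. Dissolve nocodazole at 10 mg/mL (33 mM) in DMSO, and mount tubulin-GFP trichogynes in a roughly twofold series from 30 to 350 µM. The top dose takes 10.5 µL per mL. Match the DMSO in controls, and use the lowest dose that removes bundles before filming would start.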